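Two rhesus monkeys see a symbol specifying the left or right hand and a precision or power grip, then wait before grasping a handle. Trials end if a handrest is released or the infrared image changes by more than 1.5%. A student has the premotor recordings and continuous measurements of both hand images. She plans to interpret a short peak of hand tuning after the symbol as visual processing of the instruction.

**1. The usual approach treats accepted trials as motionless, overlooking anything below the threshold. Why does that matter?**

A monkey may twitch the instructed hand without triggering an abort. Because the twitch follows the instruction, averaging preserves it, and the associated commands or feedback can pass for a response to the symbol.

**2. How should she test for this?**

She should subtract pre-cue values from each hand's luminance and centroid traces. Using each monkey's accepted trials separately, she should classify the instructed hand with cross-validated linear discriminant analysis throughout the cue and delay, taking shuffled labels as the benchmark. Repeating this for grip shows how far the problem extends. Plotting each hand reveals whether its motion coincides with the neural peak.

**3. Suppose only one monkey's motion predicts the hand. What decides her interpretation?**

The other monkey matters most. If it also has the peak, visible movement is an unlikely full explanation, though isometric contraction remains untested without electromyography. If it lacks the peak, she should report the tuning as possibly movement-related. A correlation across two animals cannot establish the cause.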